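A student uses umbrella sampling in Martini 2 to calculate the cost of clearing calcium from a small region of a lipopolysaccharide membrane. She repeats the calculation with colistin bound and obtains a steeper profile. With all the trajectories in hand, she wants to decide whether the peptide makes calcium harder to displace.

**What would most people check first?** They would check overlap and convergence, but immobile windows can pass both.

**What else could steepen the profile?** Removing calcium can freeze the model's sugars, ions and water. With colistin, less removal is needed, which may reverse the peptide's apparent effect.

**What should she do before comparing?** She should make equal-duration, time-averaged density maps of calcium, sugars and headgroup water for each window, and measure phosphate positional fluctuations. Crisp spots and reduced motion, relative to unbiased membrane without peptide, indicate freezing. She should compare only where both systems remain mobile.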